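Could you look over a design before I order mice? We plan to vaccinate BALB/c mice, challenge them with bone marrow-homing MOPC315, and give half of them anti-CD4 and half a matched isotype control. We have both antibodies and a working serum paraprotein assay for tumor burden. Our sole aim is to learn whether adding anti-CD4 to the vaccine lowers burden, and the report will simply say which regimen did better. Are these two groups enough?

Yes, those two groups answer your question.

This design causes trouble when it is used to decide whether a vaccine needs CD4 T cells. Anti-CD4 appears to reduce the growth of this very line in vaccinated BALB/c mice, possibly by acting on the tumor or by removing regulatory T cells. That restraint could offset the loss of protective cells, so small tumors would not show that CD4 cells are dispensable. Someone making that claim should also compare antibody and isotype in unvaccinated, challenged mice.

You, however, are only asking which regimen leaves less tumor. Any restraint that the antibody puts on the myeloma belongs in your answer, as does any protection it takes away. Comparison with vaccine plus isotype measures that net effect, whatever produces it. I would run it as follows.

1. Fix the primary burden measure, sampling days, group sizes and humane endpoints before you start.
2. Vaccinate all the mice alike and assign them at random to anti-CD4 or isotype.
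3. Challenge both groups from the same cell preparation, and match the antibodies for dose, route and timing.
4. Check CD4 depletion in blood to confirm that the treatment was delivered as intended.
5. Measure paraprotein on the same days in both groups, using coded samples.
6. Estimate the difference in burden with its confidence interval, counting each mouse as one experimental unit.

If burden is clearly lower with anti-CD4, write that adding it to the vaccine reduced MOPC315 burden on this schedule. If it is higher or similar, report that estimate in the same way. Neither statement requires unvaccinated groups or a cell transfer, so order the mice for the two arms you have planned.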